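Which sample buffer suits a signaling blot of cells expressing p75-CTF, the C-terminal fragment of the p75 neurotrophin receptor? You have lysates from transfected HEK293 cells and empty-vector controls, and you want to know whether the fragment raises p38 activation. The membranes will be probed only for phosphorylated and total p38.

Use your ordinary reducing sample buffer.

Buffer choice needs extra thought when the blot has to show the disulfide-linked dimer of p75-CTF itself. In cell lysates prepared without reductant, the fragment can run as a heavy smear with little monomer. For those samples, 1% β-mercaptoethanol is the starting condition, checked against a reductant-free aliquot, because it appears to clear the smear while retaining dimer.

Here the antibodies detect only p38. Neither its phosphorylation signal nor its total amount depends on a disulfide staying intact during sample preparation. Whatever the receptor fragment did to p38 happened before lysis, so breaking the dimer in the tube costs you no information, and cutting back on reductant would gain you nothing.

Keep the lysates cold with the usual protease and phosphatase inhibitors. Mix equal amounts of protein with standard reducing SDS buffer, heat them alike, and run and transfer as usual. Divide the phosphorylated signal by total p38 for each sample, and compare the transfected cells with the vector controls.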